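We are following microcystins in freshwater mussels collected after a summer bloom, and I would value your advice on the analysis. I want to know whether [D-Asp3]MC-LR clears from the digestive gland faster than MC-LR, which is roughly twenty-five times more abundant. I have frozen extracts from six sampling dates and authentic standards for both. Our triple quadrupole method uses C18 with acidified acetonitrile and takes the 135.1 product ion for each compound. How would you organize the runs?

Start by making the minor compound's measurement specific. Bloom-derived MC-LR may come with dmAdda variants, isomers of [D-Asp3]MC-LR whose missing methyl belongs to the Adda backbone. They can share its retention time and its 135.1 and 213.1 ions, so your clearance curve could describe a mixture even with acceptable ion ratios.

1. From precursor 981.5, calibrate on 539.3 and require 375.2 as the qualifier. Add 599.4 for extra support.
2. Make sure the peak is resolved from [Dha7]MC-LR, another source of 539.3. MC-LR marks approximately where it elutes.
3. Acquire 553.3, 361.2 and 585.3 as well. Matching peaks at the analyte's position signal the variants.
4. Determine quantitation limits in mussel matrix. The selective ions are weaker, so late samples may need longer dwell times or concentration.
5. Before running the series, quantify a few real extracts on 539.3, 375.2 and 135.1 separately. The first two should match, while a surplus on 135.1 suggests interference.

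How much of these variants mussels carry is uncertain, so that last comparison is worth doing. Fit clearance using the 539.3 concentrations.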